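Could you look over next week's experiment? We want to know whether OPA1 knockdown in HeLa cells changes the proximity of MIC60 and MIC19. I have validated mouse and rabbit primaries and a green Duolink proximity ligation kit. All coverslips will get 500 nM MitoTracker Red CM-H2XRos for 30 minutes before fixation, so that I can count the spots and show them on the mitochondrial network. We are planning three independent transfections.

Counting spots in MitoTracker-loaded cells is the usual choice, but this dye can lower the count. OPA1 knockdown may also alter membrane potential and dye uptake, making the loss unequal between groups.

Seed two parallel sets per condition in each transfection, and process them together. Leave one set and its negative controls dye-free, and calculate spots per nucleus from those alone. Stain the second for localization and mitochondrial content, switching to immunofluorescence for content if potential differs. The loss is poorly characterized; you can gauge it by imaging both sets identically and comparing them within each condition.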